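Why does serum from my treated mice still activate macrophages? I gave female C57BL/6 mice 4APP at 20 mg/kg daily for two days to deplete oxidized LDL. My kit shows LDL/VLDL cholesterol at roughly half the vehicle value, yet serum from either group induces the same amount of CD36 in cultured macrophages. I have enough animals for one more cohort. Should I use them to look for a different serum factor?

Most people would first raise the dose and look for a bigger cholesterol drop. That still leaves oxidized LDL unmeasured. Your regimen can leave half as much LDL with nearly twice the oxidation per unit, so your cells may be getting about 100% of the vehicle exposure.

Spend the cohort checking this. Collect plasma straight into EDTA and antioxidants, then dot equal volumes beside native and oxidized LDL standards. Probe with E06 for oxidized phospholipids and with anti-apoB. Accept depletion only if E06 signal per mL drops further than assay noise and vehicle scatter can explain. Dividing by apoB answers the separate question of how oxidized each particle is.

If there is no drop, the next move is to limit oxidation. Nox2 knockouts have less oxidized LDL to begin with, and 4APP can lower the serum activity that depends on it. Give them their own vehicle group. Then check that oxidized LDL restores any lost activity while apoB-matched native LDL does not. Support for this offset is slim, so run the blot before buying knockouts.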